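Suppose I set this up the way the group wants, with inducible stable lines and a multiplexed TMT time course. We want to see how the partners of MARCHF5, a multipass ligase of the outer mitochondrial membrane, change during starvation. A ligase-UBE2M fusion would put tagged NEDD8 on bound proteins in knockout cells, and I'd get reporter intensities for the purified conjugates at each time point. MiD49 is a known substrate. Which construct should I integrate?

TMT can only quantify what the fusion labels, so the new readout leaves me with the usual construct question. I'm tempted to integrate MARCHF5 minus its RING and accept a good induction band as proof. AMFR shows why that isn't enough. In transfected cells its long fusion is present but labels poorly, and it is the short cytosolic ones, CUE alone or with G2BR, that modify a membrane-anchored substrate.

That difference has no established explanation, and it may not carry over. MARCHF5 has no CUE domain and may need its helices to recognize targets. I'll have to compare the lengths myself.

Before making any lines, I'll build fusions from its RING-free cytosolic segments as well as the full RING deletion. I'll transfect them into the knockout with tagged NEDD8, next to unfused MARCHF5, UBE2M alone and a binding-defective fusion. Then I'll blot for fusion protein, overall conjugates and modified MiD49.

Only designs that lift overall labeling and modify MiD49 get integrated, two if possible. If none manages both, the time course waits for a redesign.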